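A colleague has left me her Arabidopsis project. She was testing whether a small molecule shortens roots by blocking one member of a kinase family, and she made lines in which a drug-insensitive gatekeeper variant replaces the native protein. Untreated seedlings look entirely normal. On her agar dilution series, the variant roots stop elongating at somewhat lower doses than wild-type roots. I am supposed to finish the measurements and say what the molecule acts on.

Curves like these can arise when a variant loses perhaps half its activity, a related kinase sustains growth, and the molecule inhibits that relative too. Evidence for this mechanism is thin, so I'll test it before declaring the effect off-target.

I'll assay phosphorylation of a separate substrate per unit of each untreated enzyme. My next plates will add a selective inhibitor of the relative, another target inhibitor that spares it and that the variant resists, and an unrelated drug. If only the first addition affects variant roots more strongly, compensation is plausible and the target remains unsettled.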